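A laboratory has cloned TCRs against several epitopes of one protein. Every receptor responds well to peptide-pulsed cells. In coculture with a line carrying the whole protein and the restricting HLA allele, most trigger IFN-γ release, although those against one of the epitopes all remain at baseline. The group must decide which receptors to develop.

**Should the silent receptors be discarded?**

They should be kept for now. Low antigen combined with modest avidity, or possibly the cell background, can hide useful TCRs.

**Why are the existing controls insufficient?**

Pulsing bypasses processing, and responses to other epitopes do not establish presentation of this one.

**How should the screen be run?**

From the outset, use at least two unrelated HLA-matched backgrounds expressing the whole protein, including a high-antigen target and antigen-negative counterparts. Reject a nonresponder only where another TCR against its epitope responds antigen-specifically.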